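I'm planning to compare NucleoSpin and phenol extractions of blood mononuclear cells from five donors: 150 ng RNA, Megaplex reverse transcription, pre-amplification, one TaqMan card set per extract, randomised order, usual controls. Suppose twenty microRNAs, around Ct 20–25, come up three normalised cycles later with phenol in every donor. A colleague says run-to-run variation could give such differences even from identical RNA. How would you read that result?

Reverse transcription, pre-amplification and PCR each add some noise, which becomes large mainly when few template molecules enter the reaction. Targets at Ct 20–25 on these cards are comfortably measurable and typically repeat to within roughly half a cycle to one cycle. Normalisation removes shifts affecting a whole run.

For your colleague's explanation to work, the remaining noise would have to reach several times its usual size, in the same direction, for the same twenty assays in five separate pairs. Randomised order gives it no reason to follow the extraction method. Among hundreds of assays, a few scarce targets will jump three cycles in one pair, but that would not produce your pattern.

I would read it as a real extraction effect. Those twenty microRNAs are about eightfold lower, relative to your normaliser, in the phenol preparations than in the NucleoSpin ones, assuming near doubling per cycle. Report the paired differences with confidence intervals, and use one extraction method for any samples you intend to compare.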